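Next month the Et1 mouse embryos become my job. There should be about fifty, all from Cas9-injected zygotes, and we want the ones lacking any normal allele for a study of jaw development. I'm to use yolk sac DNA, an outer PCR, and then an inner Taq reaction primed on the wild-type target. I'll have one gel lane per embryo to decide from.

I can't simply reach for the usual buffer. At this gene even a three-base deletion amplifies in 1.5 mM MgCl₂, so I'd be setting aside real biallelic embryos.

Most indels near the cut drop out at 0.8–1.0 mM. I'll centre my titration on 0.85, where Et1 wild type is detectable down to roughly 1%. Careful pipetting matters, because 0.75 can wipe out even undiluted wild type. That means magnesium-free buffer and the same 200 µM dNTPs throughout, as they tie up magnesium.

Other benches have had differing outcomes, and extra annealing heat can do the job too, so I'll run a gradient in ordinary mix alongside. Both tests get normal DNA, a sequenced single-base indel mutant, and mutant containing 1% normal DNA.

Ending my primer on the first PAM base should reject an insertion beside the PAM, though a one-base insertion ten bases off will still look normal. I can accept missing those.

Once a condition repeatedly loses the mutant band and keeps the 1% band, I'll type all fifty with those controls and sequence every embryo that gives only the outer product.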